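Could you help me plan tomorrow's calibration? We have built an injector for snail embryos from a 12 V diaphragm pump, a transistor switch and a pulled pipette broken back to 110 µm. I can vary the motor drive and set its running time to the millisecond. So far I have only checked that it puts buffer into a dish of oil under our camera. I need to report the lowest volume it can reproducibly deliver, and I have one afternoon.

Spend most of the afternoon at the pump's maximum rated drive, on pulses no longer than 10 ms. Starting softly sounds sensible, but tends to leave you with a floor about twice as high. The suspected reason is that a slow start takes an inconsistent time to overcome capillary pressure, forcing you to use longer shots.

First, with no added restriction, collect at least five drops at 10 ms and include a scale in each image. Use V = πd³/6, and log failures as well as sizes.

Next, hold the drive constant and try 8, 6, 5 and 4 ms, stopping when ejection falters or variability climbs steeply. Your candidate is the shortest duration before that happens. Jetting would be a reason to repeat at a lower drive.

Then explore upward to locate the other end of the stable range, and fit V = a + bt within it, keeping the intercept free.

Finally, retest the candidate and report its mean and standard deviation. Something like 25 nL with 15% scatter is plausible, though that guidance has a narrow basis and your retest should decide.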